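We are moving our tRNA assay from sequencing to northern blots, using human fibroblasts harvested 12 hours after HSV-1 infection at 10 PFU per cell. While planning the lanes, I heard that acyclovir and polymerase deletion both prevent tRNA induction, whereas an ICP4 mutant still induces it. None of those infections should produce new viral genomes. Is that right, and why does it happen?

Yes. Both polymerase blocks abolish induction, while the ICP4 mutant gives close to the wild-type response. Genome replication is therefore not required.

The likeliest reason for the difference is the overall amount of viral expression, though particular viral products that substitute for one another could also account for it. Polymerase blocks leave few templates and keep late promoters off. The deletion virus makes roughly 5% of the wild-type amount of viral RNA. The ICP4 mutant, which overproduces immediate-early transcripts, makes a few times that much.

For your blots, use intron or other precursor-specific probes, as mature bands change far less. Save material from every condition for genome qPCR and for measuring total viral RNA against spike-ins. A later harvest will help reveal whether the blocked infections are simply slow to respond. If you reprobe for another host RNA, an empty ICP4-mutant lane will not demonstrate a need for replication, since that virus also has reduced expression.

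Load mock, wild type, acyclovir-treated, polymerase-null and ICP4-mutant samples on one gel, and describe the acyclovir result as sensitivity to polymerase blockade.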